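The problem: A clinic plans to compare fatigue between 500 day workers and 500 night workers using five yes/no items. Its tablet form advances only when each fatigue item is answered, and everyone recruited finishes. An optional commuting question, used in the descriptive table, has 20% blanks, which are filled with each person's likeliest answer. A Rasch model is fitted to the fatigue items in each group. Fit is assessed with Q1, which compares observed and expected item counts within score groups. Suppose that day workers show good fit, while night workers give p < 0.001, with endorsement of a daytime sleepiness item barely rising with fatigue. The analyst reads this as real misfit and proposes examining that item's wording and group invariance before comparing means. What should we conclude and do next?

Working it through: My first worry is the filled-in blanks, because replacing missing responses with the likeliest answer can make data too predictable and distort a fit statistic. But those blanks belong to the commuting question, which feeds only the descriptive table. The Rasch model uses the five fatigue items, the tablet requires them all, and everyone finishes. Neither imputation nor dropout has a route into this result.

Could Q1 be misbehaving on such a short scale? Five items leave four informative total scores, and 500 people should ordinarily fill those adequately. Night workers might crowd toward the top, but that alone would mostly reduce information, and the model already expects an easy item to flatten near its ceiling. Q1 measures departure from that expectation. A large sample can also make a trivial departure significant, yet the equally large day group fits, and an item that barely rises with fatigue is hardly a subtle defect.

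Might compulsory answers have encouraged careless tapping among tired people? I would expect that to weaken several items, whereas the stated pattern points to one. If people are guessing on that item because it does not suit their lives, that is exactly the problem the analyst proposes to investigate.

The content offers a plausible explanation. Someone who sleeps during the day may report daytime sleepiness whatever their fatigue, or may take daytime to mean their waking hours. The item could then reflect schedule in one group and fatigue in the other. I cannot establish that mechanism from Q1, and good fit in one group beside poor fit in another is not itself a formal test of invariance. Still, this item supplies a fifth of the possible score, so it could materially distort a difference in means.

I am fairly confident that the misfit is real and the analyst has read it correctly. The clinic should go ahead as proposed, examining the item's wording and its invariance across groups before comparing mean fatigue.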